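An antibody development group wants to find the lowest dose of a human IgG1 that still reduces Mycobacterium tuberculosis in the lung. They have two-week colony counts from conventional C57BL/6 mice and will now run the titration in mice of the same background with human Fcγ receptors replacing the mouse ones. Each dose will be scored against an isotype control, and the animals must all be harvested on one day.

Let C be the control burden and L the detection limit, both in log10 units. The largest measurable reduction is C − L. At two weeks, C can be lower in humanized than in wild-type mice, potentially compressing the dose response. It catches up by about week four. Waiting therefore widens the range, but anti-human IgG rises at around weeks four to five. Together, these constraints suggest harvesting near day 21, with doses on days −1 and 10 to sustain exposure. This optimum is unproven, so check C locally with an untreated time course.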